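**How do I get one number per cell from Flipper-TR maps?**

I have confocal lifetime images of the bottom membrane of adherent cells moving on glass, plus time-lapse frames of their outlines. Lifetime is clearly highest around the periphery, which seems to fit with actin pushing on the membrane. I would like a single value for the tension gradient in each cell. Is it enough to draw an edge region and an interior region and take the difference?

**Best answer**

Exclude the outermost 2–3 µm before measuring any gradient. On glass, the outer 1–2 µm reads high even when the edge is retracting or actin is arrested. Apparently the optical section there includes free membrane, which reads around 0.25 ns above adhered membrane. That rivals the entire protrusion signal of about 0.2 ns, so your subtraction could report a gradient in a cell that has none.

Use the time-lapse to identify front and rear, then plot lifetime against distance d from the nearest edge in 0.5 µm bins. Adjust the excluded width to where the pooled rear curve becomes flat. For each front, fit τ(d) = a − G·d from that point to about 10–12 µm, stopping sooner if the pooled curve levels out. Your number is G, typically 0.01–0.02 ns/µm during persistent migration. Keep the window fixed across conditions.

The window is a rule of thumb, so test it. G should hardly move when you trim another micrometre, and the same fit at the rear should give roughly zero.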